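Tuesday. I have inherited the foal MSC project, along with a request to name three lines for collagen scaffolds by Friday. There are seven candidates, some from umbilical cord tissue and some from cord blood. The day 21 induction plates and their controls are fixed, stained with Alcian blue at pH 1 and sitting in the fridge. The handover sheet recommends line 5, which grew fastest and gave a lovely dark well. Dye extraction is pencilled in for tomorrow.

What do I actually need from these cells? I need them to deposit matrix around themselves. A dark well doesn't establish that, since a poor line can be just as dark with all its colour inside the cells. Pale controls won't settle it either, because induction can bring on the cellular staining too. Fast growth tells me nothing about cartilage.

So extraction waits until I know where the blue sits. I'll have the plates coded, then take matching brightfield and phase images at 10× and 20×. I'll log each field as unstained, intracellular, extracellular or mixed, leaving thick clumps unresolved unless I see matrix at their rims.

For each line, I'll take the share of induced fields with blue matrix and subtract the share in controls. It must be reproducibly positive, and gaps smaller than replicate scatter are ties. If line 5 shows only blue cells on clear plastic, it's out.

That score hasn't been validated, so I'll request a spare scaffold for one reject and compare safranin O and type II collagen at day 28.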